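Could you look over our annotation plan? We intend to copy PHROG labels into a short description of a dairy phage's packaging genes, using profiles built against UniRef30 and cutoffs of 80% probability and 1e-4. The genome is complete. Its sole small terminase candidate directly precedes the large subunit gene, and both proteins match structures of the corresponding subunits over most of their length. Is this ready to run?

Weak matches needn't concern you, because those cutoffs are reasonable for establishing family membership.

You are adopting names that someone else gave to whole families, and even a perfect match will faithfully pass on a naming mistake. That requires a name at odds with what the protein really is. The likely example is phrog_800, called a small terminase in the September 2021 release. In Kuttervirus it duplicates that role, lies among nucleotide metabolism genes and matches deoxynucleoside kinase structures, which together justify overriding the label.

Your proteins pass on all three counts. There is one small subunit, it sits beside its partner, and the structural matches support both names independently of PHROG. Labels that fit structure and context should be kept, so copy these two as planned and write up the pair as the small and large terminase subunits.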